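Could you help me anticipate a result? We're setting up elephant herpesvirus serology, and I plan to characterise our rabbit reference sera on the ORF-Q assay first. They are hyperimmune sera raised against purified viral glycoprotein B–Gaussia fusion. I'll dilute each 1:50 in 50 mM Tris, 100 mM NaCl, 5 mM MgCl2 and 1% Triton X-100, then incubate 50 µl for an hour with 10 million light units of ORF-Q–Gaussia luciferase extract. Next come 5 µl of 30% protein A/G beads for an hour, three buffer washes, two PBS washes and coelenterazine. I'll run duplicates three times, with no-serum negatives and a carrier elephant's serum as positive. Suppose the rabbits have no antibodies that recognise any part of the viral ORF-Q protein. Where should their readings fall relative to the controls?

The beads will bring down light whenever an antibody holds any part of the fusion protein, so what matters is everything your immunogen shares with your assay antigen. The viral portions differ, but both carry Gaussia luciferase. That is a foreign copepod protein of about 20 kDa, and rabbits hyperimmunised with the glycoprotein B fusion will very probably have made antibodies against it. These will bind the tag on ORF-Q–Gaussia, and protein A/G captures rabbit IgG efficiently.

Your controls cannot reveal this. The no-serum wells will stay low and the carrier elephant will read high, so the rabbits would appear to recognise ORF-Q in a perfectly working assay. The effect should also be large. Each well contains 1 µl of serum, and a rough anti-tag concentration of 0.1 mg/ml would supply 100 ng of antibody, against probably nanograms or less of fusion protein. That is enough to capture much of your input.

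Antibodies against Gaussia could also inhibit the enzyme and dim the signal. However, a polyclonal response covers several sites, and inhibition would have to be almost complete to return the reading to background. Even 1% of your input, captured and active, would give 100,000 light units.

Expect the rabbits to read far above the no-serum negatives, plausibly around or above the carrier elephant, despite having no antibodies to ORF-Q. To confirm the cause, run them against Gaussia alone or an unrelated Gaussia fusion at the same input, alongside pre-immune serum if you have it. The immune sera should be strongly positive and the pre-immune sera near background. To use these rabbits as ORF-Q specificity controls, switch to an unrelated reporter such as NanoLuc, or absorb the sera on immobilised Gaussia until the tag-only signal disappears. Your elephant sera should be unaffected, since those animals were not immunised with the tag.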